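In adult mouse paw sweat glands, inducing K15-CrePR with RU486 labels both the luminal cells of the secretory coil and myoepithelial cells in the basal layer around them. With a tdTomato reporter, two days of treatment at about seven weeks of age is enough to label myoepithelial cells. By contrast, induction at postnatal days 5–9 (P5–P9) with a LacZ reporter reportedly labels only luminal cells at P22. Results differ between labs, so check specificity in your own mice. If you assume the driver is luminal-only, you could spend months on a trace and credit luminal cells with descendants that came from myoepithelial cells.

The likely explanation for the adult labeling is that the K15 promoter is active in mature myoepithelial cells. K15 antibody staining and a separate K15-GFP transgene both mark the basal layer without Cre, and roughly half of the GFP-positive cells carry a basal marker.

The promoter may broaden from one layer to both as glands mature, but this is unproven. It could instead be weakly active in myoepithelial cells at every age, with a more sensitive reporter or greater RU486 exposure revealing labeling that another protocol misses.

By default, treat labeled coil cells as coming from either layer, whatever the induction age, reporter or dose. If you want to trace the coil as a whole, a workable recipe is 16 days of RU486 starting at about P43, but confirm that your reporter labels both layers. With LacZ, adult treatment of this length leaves label in the coil for more than six months, with none in the distal duct or surrounding epidermis.

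For luminal-only tracing, run a pilot before committing to a long chase. Using your intended reporter and dose, try induction at P5–P9 first, with separately housed vehicle controls to reveal leaky recombination. At P22, co-stain for K8 (luminal) and smooth muscle actin or p63 (myoepithelial), and count labeled cells in each layer. A protocol passes if luminal labeling is good and labeling is near zero in myoepithelial cells and vehicle controls. Otherwise, it fails.

If yours passes, let the animals age without further doses. Lasting selectivity is unproven, so age vehicle controls alongside them and stain both groups at your endpoint, to avoid mistaking later leak for luminal descendants. If it fails with clean vehicle controls, adjust the dose and retest, or switch to another luminal driver. If the controls are labeled too, change the reporter or driver and retest.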